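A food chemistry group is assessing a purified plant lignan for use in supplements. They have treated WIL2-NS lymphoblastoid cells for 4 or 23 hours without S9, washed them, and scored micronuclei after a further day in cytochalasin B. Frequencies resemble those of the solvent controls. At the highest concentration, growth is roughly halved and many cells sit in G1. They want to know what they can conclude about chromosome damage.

Treat fresh cultures for 48 hours, then wash and allow 23 hours in cytochalasin B, before concluding anything. This schedule follows from how a micronucleus appears.

A fragment or whole chromosome must be left behind at mitosis. Suppose the lignan causes this only in cells that cycle while it is present. Their opportunities then number roughly n = E/T, where E is exposure time and T is the treated cycle length.

If treatment stretches T to, say, 35 hours, E = 23 gives about two-thirds of a cycle, whereas E = 48 gives more than one. Recovery contributes nothing to E. Raising the concentration may lengthen T, so satisfying the toxicity requirement can actually reduce n.

Next, calculate doublings as log2(final count/initial count) in parallel cultures without cytochalasin B, correcting for dilution. Choose each schedule's top concentration to halve its control's doublings. A negative requires valid negative results at all three durations.

This model is unproven, and extending it from oestradiol to lignans is precautionary. Check it by running the durations side by side with time-matched controls.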